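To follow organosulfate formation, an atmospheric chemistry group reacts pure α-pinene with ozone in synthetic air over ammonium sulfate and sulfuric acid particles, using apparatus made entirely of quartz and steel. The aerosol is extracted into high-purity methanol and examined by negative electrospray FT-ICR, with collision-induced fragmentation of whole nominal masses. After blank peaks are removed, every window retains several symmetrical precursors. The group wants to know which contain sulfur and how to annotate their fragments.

The standard treatment assigns CHNOS formulas and accepts only fragments that fit inside them. Its flaw is circularity, since it can never reveal an element omitted from the search. Whether that matters follows from how the peaks arise.

A peak has width m/R, about 1 mDa at m/z 300 and resolving power 300,000. Ions closer than this merge. In a field sample, an apparent CHOS peak might therefore include an ion containing P, Cl or F, and one would look for losses of those elements before filtering.

However, an ion can contain only atoms that were available to it. Here the reagents and solvent supply C, H, N, O and S, the apparatus adds no phosphorus or halogens, and background peaks have been removed. The search already covers the chemistry. Since fragments inherit their atoms from precursors, the subformula rule holds, and the standard treatment follows.

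1. Losses of CO₂ (43.9898 Da) and H₂O (18.0106 Da) create predictable spacings, so use them to recalibrate.
2. Deprotonation removes 1.00728 Da, so add that to each singly charged precursor's m/z and assign a neutral CHNOS formula within the error shown by standards.
3. A singly charged ion fragments by shedding neutral mass, so calculate Δm = precursor m/z − product m/z for every pair in a window.
4. Atoms are conserved, so keep losses that fit within the precursor formula. Begin at ±0.2 mDa and adjust to the standards.
5. Sulfur losses require sulfur, so check that losses such as SO₃ concentrate on sulfur-bearing precursors. Look for supporting ³⁴S peaks in the full spectrum.
6. Several precursors fragment together, so mark any product that fits more than one as ambiguous.

The group can report the resulting sulfur formulas as usual, noting that each may represent several isomers and that a fitting loss proves neither parentage nor structure.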